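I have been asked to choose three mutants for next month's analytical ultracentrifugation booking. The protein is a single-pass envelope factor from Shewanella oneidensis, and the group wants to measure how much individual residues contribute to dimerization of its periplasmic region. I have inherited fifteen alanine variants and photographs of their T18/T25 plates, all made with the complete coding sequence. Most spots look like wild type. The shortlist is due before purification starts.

My shortlist can only be as good as the screen, and these photographs cannot rule anything out. With the anchor attached, a badly weakened dimer can still give full color. I could discard exactly the variants we ought to purify.

I will rescreen with the periplasmic region expressed in the cytoplasm. That means amplifying from the outer edge of the transmembrane helix to the stop codon, leaving out any signal peptide, and cloning behind both T18 and T25. Both copies get the alanine. First I should make sure the region needs no disulfide or periplasmic cofactor, a real concern in such a cytochrome-rich organism, and that the helix isn't what drives pairing.

If the unmutated fragment stands well above empty vectors, I will pick variants that fade beside it yet remain abundant on a western blot. A dark full-length spot won't disqualify them. If the unmutated fragment is blank, I will choose by crosslinking whole protein in cells. Since this screen has little validation behind it, crosslinking my picks and one unaffected variant is worthwhile anyway.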